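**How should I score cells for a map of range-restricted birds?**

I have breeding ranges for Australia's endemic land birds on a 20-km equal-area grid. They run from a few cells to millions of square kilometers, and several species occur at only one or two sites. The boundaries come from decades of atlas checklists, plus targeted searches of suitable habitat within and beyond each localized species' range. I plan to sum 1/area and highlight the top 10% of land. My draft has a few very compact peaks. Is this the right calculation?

**Best answer**

Yes, go ahead with 1/area.

Compact peaks are suspect when many species in a poorly collected group are represented by buffers around a record or two. Those areas tend to be severe underestimates, so the peaks trace where collectors went. That calls for adding a large constant to every area, starting near 60,000 km² and tuning it.

What settles your case is that people searched beyond the ranges of your localized birds, on top of the atlas coverage. Their ranges are small because the birds really are restricted, and their high weights are what you set out to show. I would proceed like this:

1. Use one taxonomy and breeding ranges throughout, leaving out vagrant records, so that areas are comparable among species.

2. Calculate each species' area A from the same grid you will map. A full cell is 400 km². Treat partial coastal cells consistently.

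3. Assign w = 1/A. Since you are using endemics, no range is artificially shortened by the edge of your study area.

4. For each cell, add up w for all the species breeding there.

5. Sort cells from highest to lowest and select them until you have covered 10% of the land. Give that threshold and the resolution in your caption.

6. List the birds contributing most to each peak, so readers can see whether it reflects one extremely restricted species or several moderately restricted ones.

A large added constant would cost you real information. A bird confined to 2,000 km² currently counts ten times as much per cell as one occupying 20,000 km². Adding 60,000 to both areas would cut that to about 1.3 and could erase well-supported centers. Keep your compact peaks.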